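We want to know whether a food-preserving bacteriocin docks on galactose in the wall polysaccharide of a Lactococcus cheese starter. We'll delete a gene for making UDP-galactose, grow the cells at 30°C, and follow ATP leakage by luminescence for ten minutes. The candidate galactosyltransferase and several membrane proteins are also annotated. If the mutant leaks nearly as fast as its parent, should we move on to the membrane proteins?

**Best answer:** Notice that you would be disabling an upstream step and assuming that the final product has vanished. Such interventions often leave a residue, and a sensitive output can make it look like the full amount. For instance, a hormone receptor mutated to disconnect it from signalling can still give a substantial calcium response when overexpressed, probably because very few working receptors are needed.

Your wall may contain far more docking sites than the bacteriocin requires. If some galactose still arrives, leakage would stay high and you could abandon the correct receptor.

I can't say that this happens in Lactococcus, but a precursor deletion need not reproduce a transferase deletion. E. coli ΔgalU, impaired in UDP-glucose supply, loses potassium almost normally with colicin N, probably through leftover receptor. The transferase mutants ΔwaaG and ΔwaaF don't respond, a difference that growth assays rank poorly.

Try deleting the galactosyltransferase next, and measure wall galactose in both mutants. Compare them with the parent in the ATP assay itself, at your highest planned dose, with untreated controls and three independent cultures. If galactose is required, a strain truly lacking it should match its untreated control. Turn to the proteins if that strain still leaks.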